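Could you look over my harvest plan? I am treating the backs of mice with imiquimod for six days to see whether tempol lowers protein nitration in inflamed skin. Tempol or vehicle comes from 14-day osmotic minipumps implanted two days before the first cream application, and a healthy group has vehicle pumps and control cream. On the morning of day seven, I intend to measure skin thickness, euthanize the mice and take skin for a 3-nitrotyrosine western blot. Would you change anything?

Collect the skin on day seven as planned, leaving the pumps in place until euthanasia.

Harvest timing becomes a problem when tempol is injected once daily. Skin 3-nitrotyrosine then falls within 30 minutes but is back at diseased levels a day later, so you would need to collect about half an hour after a dose. Your pumps will still have several days of delivery left. There is no drug-free gap in which the signal could rebound, and a final injection would only confuse the effect of infusion with that of a bolus.

Match the time since the last cream application across groups, and snap-freeze each sample as you excise it. Check the residual pump volumes to confirm delivery. Homogenize in 2% SDS buffer with protease inhibitors, load about 50 µg of protein, and divide the whole-lane signal by GAPDH, since many proteins are nitrated.

Confirm that imiquimod with vehicle gives more signal than healthy skin, then compare tempol with vehicle. Report the result as the effect on nitration during continuous infusion.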